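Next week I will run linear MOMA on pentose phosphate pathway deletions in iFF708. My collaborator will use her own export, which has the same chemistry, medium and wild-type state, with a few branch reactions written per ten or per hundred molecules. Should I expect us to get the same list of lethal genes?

Your lists may differ. Scaling up a reaction's coefficients shrinks its flux, making changes there cheaper in MOMA's sum. In iFF708, that can switch lethality calls, though not every rescaling does.

Confirm that her bounds and reference fluxes are divided by the matching factors, then compare optimal growth ranges in common units. For an optimum independent of scaling, split reversible reactions and minimize the summed absolute changes in each internal metabolite's total production, its turnover. Use that objective for your shared list, and judge its accuracy against real mutants.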